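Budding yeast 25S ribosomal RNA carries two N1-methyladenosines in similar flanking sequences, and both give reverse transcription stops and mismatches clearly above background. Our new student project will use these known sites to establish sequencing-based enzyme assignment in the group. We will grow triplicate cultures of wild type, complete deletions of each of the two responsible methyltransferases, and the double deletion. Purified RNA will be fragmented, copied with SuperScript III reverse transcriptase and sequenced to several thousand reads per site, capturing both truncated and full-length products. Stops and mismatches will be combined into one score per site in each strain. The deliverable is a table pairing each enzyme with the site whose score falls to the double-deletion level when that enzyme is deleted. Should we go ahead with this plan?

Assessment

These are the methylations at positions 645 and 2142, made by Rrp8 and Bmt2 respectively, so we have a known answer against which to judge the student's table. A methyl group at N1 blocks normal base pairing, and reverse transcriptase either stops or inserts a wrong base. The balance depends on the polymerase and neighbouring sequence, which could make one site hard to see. Would unequal visibility spoil the table? Similar flanks cannot guarantee equal detection, because the polymerase copies a longer RNA whose other features may matter too. A lower score therefore need not mean less methylation. But both sites already read clearly above background, and we only compare each with itself across strains. Whatever fraction of its methyl groups we detect, removing them all should bring its score down to baseline.

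Fragment ends and RNA structure can also produce stops, and the double deletion measures that background at each exact position. Complete deletions leave no residual enzyme, while the surviving site in each single deletion shows that the library can still detect methylation. At 3,000 independent reads, the standard error of a proportion is below one percentage point, and the triplicates will show variation between cultures.

Yes, we should go ahead as planned. I am confident that the student can pair each enzyme with its site, since the assignment depends only on a clear signal disappearing.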